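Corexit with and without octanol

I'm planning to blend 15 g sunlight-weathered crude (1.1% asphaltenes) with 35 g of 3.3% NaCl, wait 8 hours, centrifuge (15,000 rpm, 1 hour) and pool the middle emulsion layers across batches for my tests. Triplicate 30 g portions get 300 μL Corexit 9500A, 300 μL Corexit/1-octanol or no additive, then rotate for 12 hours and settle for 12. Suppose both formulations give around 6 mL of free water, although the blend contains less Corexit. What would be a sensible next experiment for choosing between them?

Let's start with what the 6 mL measures: droplets that have coalesced and drained within 24 hours. The additive itself can supply only 0.3 mL. Could the emulsion simply be shedding water on its own? We selected material that survived an hour of hard centrifugation, and photo-oxidation produces polar compounds that can stabilize droplets even at low asphaltene content. Losing 6 mL under gentle rotation is therefore unlikely, and our untreated tubes would show it, since they would match the treated ones if the additives did nothing. Remixing the pool before dividing it keeps any storage changes common to all groups.

The more useful question is what equal volumes mean. We are dosing at about 1%, which is generous for breaking an emulsion, so both formulations could be on a plateau. If octanol contributed nothing and Corexit were in excess, we would still see 6 mL from each. The tie shows that the blend works, but cannot yet tell us whether octanol helps.

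So we should next run a dose series on one pooled stock, perhaps 30, 75, 150 and 300 μL of each formulation. We include Corexit alone at the amounts present in the blend, octanol alone and untreated tubes. We read free water at several settling times, express it as a fraction of the measured starting water, and check how much oil it carries. If the blend beats its matched Corexit dose, octanol is contributing. We then choose whichever gives fast, clean separation at the lowest dose or cost.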